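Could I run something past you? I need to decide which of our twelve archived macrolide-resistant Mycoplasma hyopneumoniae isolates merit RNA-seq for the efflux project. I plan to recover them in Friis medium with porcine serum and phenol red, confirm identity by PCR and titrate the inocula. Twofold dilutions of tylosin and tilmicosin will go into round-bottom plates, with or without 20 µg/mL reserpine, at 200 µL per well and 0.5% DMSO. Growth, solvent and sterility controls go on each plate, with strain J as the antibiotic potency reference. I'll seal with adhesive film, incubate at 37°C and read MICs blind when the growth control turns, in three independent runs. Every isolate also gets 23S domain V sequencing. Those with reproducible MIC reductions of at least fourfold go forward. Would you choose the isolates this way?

I find it helpful to follow one mycoplasma into a reserpine well. It has no wall, depends on serum lipids for its membrane, and will spend several days beside a lipophilic compound at roughly 33 µM. To register as growing, it must ferment enough glucose to turn phenol red before the plate is read. That deadline is set by control cells that, as described, never encounter reserpine.

If reserpine disturbs its membrane or nutrient transport, the cell may survive but acidify the medium more slowly. Wells already slowed by subinhibitory macrolide would then still be red when the growth control turns, and the MIC would appear lower without any change in efflux. Such a delay could repeat in all three runs and differ between isolates. The solvent control only tests DMSO, while strain J confirms antibiotic potency without showing how each archived isolate tolerates reserpine.

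Other worries seem weaker to me. Adhesive film limits evaporation and gas exchange, and sterility wells should reveal spontaneous color drift. Titration addresses uneven recovery from storage. Serum may bind some reserpine, and some pumps are insensitive to it, so a negative will not exclude efflux, but that is tolerable for a shortlist. Target mutations could explain much of the resistance, and your 23S sequencing already addresses those without assuming that they rule out a pump.

I would choose the isolates this way with one addition: put antibiotic-free wells containing 20 µg/mL reserpine on every plate for each isolate, and compare their time to color change with the solvent control. Advance an isolate on a fourfold reduction only when those wells keep pace, and if they lag, repeat its comparison at a reserpine concentration that causes no delay. I do not know that this dose slows M. hyopneumoniae in Friis medium, but I am confident that the listed controls would miss it, leaving a real risk of spending RNA-seq on isolates that are merely sensitive to reserpine.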